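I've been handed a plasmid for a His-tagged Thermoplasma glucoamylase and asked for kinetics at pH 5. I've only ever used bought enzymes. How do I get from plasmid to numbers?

Express it in E. coli, purify on nickel and measure glucose release. Confirm the sequence, antibiotic and promoter first. For T7, grow 500 mL of Rosetta(DE3) to OD600 0.6, then induce with 0.2 mM IPTG overnight at 20 °C.

Sonicate in 50 mM phosphate, 300 mM NaCl, pH 8, and spin. Load onto Ni-NTA, wash with 20 mM imidazole and elute with 250 mM. Desalt into neutral buffer, check by SDS-PAGE and quantify by A280. Avoid Tris, which inhibits glucoamylases. Heating the lysate is a common shortcut, but such preparations can precipitate in acid, so check solubility under assay conditions if you try it.

Assay in 50 mM acetate, pH 5, at 60 °C, finding an enzyme dilution that stays linear for ten minutes. Run eight maltose concentrations (try 0.2 to 40 mM) in triplicate, with enzyme-free blanks. Stop with alkali, neutralise and measure using a glucose oxidase kit. Fit Michaelis-Menten, remembering that each maltose yields two glucoses.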